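A microbiologist who switches on a replacement gene with sugar, and sees a mutant regain a lost trait, naturally credits the gene. Yet in some metabolic mutants the sugar alone restores the trait, probably by bypassing the blocked step in the case of galactose.

Similarly, a chemist feeding acid and base into a shallow well to switch a surfactant may credit it with the resulting vortices. They form without surfactant too, possibly through buoyancy. In both cases, the switch has effects of its own.

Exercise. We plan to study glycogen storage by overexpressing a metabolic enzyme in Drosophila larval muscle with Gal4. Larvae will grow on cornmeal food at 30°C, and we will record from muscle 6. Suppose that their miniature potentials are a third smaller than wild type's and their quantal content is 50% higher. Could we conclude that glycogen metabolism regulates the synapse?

Solution. These larvae also carry a switch that the reference lacks, so anything it does will be credited to the enzyme. Gal4 corresponds to the sugar or the feeds, and could explain this entire result.

For unknown reasons, a muscle driver alone at 30°C can lower quantal size by 35–40% and raise quantal content by about 50%. Rear heterozygous driver controls alongside, and test the enzyme against them. Use wild type to measure the driver's offset and to check transgene-only larvae. Don't demand a difference from both baselines, because lost compensation can return quantal content to the wild-type value. Since heat combined with impaired receptors can itself defeat compensation, repeat any release phenotype at 25°C, confirming expression there.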